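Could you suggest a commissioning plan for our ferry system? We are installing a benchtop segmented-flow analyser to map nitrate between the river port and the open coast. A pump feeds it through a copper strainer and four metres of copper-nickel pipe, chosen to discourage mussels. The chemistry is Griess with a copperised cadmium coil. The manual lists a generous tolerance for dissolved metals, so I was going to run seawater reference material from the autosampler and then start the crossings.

Your supply line needs attention first, because copper picked up there could erase 20–90% of the nitrate signal. The suspected agent is Cu(I), which consumes the diazonium intermediate and seems to survive where thiols and chloride occur together. Reference seawater can therefore look perfect while the estuary reads low. Tolerance of Cu(II) does not cover this, and the coil's own copper should stay undissolved.

1. Install a dedicated plastic line, strainer and polymer filter, drawing water clear of any copper hull paint. Schedule regular filter changes.
2. Before using any data from the metal line, gather fresh water along the route. Send replicate portions through each line, matching real transit times and pump stoppages.
3. Work out 100 × (metal/plastic − 1) for each location. A negative percentage beyond your repeatability disqualifies the metal line.
4. Also compare the lines using nitrate in artificial seawater with glutathione at 8 mg/L, which supplies the thiol that clean checks omit.
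5. Once sailing, take simultaneous bottles independently of the plumbing, and plot the percentage disagreement against salinity.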